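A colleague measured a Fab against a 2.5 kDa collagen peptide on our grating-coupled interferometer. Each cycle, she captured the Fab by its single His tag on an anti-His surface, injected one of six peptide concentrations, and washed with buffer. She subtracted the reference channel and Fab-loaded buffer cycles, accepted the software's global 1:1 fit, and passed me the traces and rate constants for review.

These traces record all the mass on the sensor, so they combine arriving peptide with any departing Fab. Antigen binding can apparently release singly His-tagged Fab, which antigen-free blanks cannot correct. Losing 1% of a 50 kDa Fab would erase a fifth of this peptide's maximum signal.

Before approving the constants, I would look for sagging association or negative tails that deepen with concentration, and exclude binding to the reference. If neither feature appears, her fit stands. Otherwise, it probably overestimates kd and distorts ka, and she should fit the phases separately.

She should cut each association before its downturn, fit R = Req × (1 − exp(−kobs × t)), and take ka from the slope of kobs against molar concentration. She should then fit dissociation, timed from the injection's end, to R = A × exp(−kd × t) + offset, allowing negative offsets. KD is kd/ka.

This correction is approximate and lacks independent validation. If shifting the windows or dropping the top concentration moves her estimates, she should repeat with biotin capture.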